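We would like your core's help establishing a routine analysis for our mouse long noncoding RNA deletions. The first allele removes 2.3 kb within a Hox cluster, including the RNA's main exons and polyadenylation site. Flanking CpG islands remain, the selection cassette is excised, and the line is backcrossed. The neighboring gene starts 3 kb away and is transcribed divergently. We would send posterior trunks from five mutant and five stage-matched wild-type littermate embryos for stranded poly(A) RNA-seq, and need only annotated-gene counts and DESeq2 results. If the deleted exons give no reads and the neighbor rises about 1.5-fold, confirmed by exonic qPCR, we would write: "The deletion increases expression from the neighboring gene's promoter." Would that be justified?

I need two things to hold: the rise must be real, and the extra RNA must start at the neighbor's promoter. Backcrossing, cassette excision and stage-matched littermates address the main confounders. Hox levels are sensitive to dissection boundaries, but the other Hox counts should reveal a systematic shift. I can reasonably accept a consistent 1.5-fold rise in abundance.

Where the RNA starts is less secure. Gene counts assign reads to the neighbor because they overlap its exons on the right strand, wherever the molecule began. Exonic qPCR measures the same thing, so its agreement adds nothing about initiation.

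Could this deletion send other transcripts through those exons? The lost polyadenylation site suggests readthrough from the noncoding RNA's own promoter. But the genes are divergent, so that polymerase travels away from the neighbor, and its reads fall on the opposite strand. I can dismiss that route.

The other direction remains open. CpG islands survive on both sides, and they often initiate transcription both ways. A transcript heading toward the neighbor from the far island might normally end within the deleted 2.3 kb. In the mutant, it could cross the junction, continue a few kilobases, and use the neighbor's splice and polyadenylation sites. It would pass poly(A) selection, lie on the correct strand and amplify by qPCR. I don't know that it exists, but at half the normal message's abundance it would explain the whole result with no change at the neighbor's promoter.

A count table would hide this, although the same reads could reveal it. Even clean upstream coverage would leave altered RNA stability possible.

So I would not endorse the sentence, and would write, "The deletion increases RNA containing the neighboring gene's exons about 1.5-fold." I would keep the sequencing design and add strand-specific coverage and splice junctions across the locus, aligned to the deletion allele, to the routine output. Any promoter claim should wait for a quantitative measurement of nascent 5′ ends at the neighbor's start site.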